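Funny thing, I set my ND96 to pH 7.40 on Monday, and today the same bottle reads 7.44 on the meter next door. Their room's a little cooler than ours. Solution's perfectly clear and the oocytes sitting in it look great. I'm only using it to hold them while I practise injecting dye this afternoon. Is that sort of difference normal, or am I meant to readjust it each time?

That's normal, and there's no need to readjust it. Two meters can easily disagree by 0.04 through calibration alone. The HEPES in ND96 also rises by roughly 0.014 pH units for each degree Celsius of cooling, so a solution three degrees cooler would account for the whole difference.

Oocytes are routinely kept at pH 7.4 to 7.6, so just set the pH once when you make each batch, near the temperature you'll use it at. Yours is fine for this afternoon's practice.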